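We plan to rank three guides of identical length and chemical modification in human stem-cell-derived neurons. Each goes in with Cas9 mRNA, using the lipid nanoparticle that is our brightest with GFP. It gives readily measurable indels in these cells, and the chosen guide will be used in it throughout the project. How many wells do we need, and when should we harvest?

Your particle was picked with one cargo and will carry another, which matters whenever a conclusion rests on its being the best carrier. In neurons, a much brighter formulation can be the poorer editor, probably because different RNAs are packaged or released differently. Anyone seeking the best particle should compare editing before dropping dim ones.

You, however, are asking which guide works best in a fixed particle that already edits measurably. Another formulation might well edit more, but that cannot change your answer.

Go ahead with at least three wells per guide, plus untreated controls. Use equal masses of mRNA and guide, at 125 ng total per 20,000 cells and at one lower dose, so that good guides don't tie at saturation. Harvest at about two weeks, since neuronal indels accumulate slowly.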